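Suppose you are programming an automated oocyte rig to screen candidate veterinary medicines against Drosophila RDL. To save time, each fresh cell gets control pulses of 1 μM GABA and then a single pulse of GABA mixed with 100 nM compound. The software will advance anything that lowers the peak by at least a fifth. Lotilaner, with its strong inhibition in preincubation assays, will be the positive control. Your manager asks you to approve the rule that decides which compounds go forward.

Each number from that rig comes from receptors meeting a compound for the first time, just as GABA opens them. A preincubation value comes from receptors that have already spent time with it. For an allosteric antagonist, those two measurements can point in opposite directions.

Under your conditions, expect lotilaner to raise the first peak to roughly 130% of control. Only later peaks fall, to around 70%. Your rule would reject its own positive control, and relaxing the cutoff to allow for slow binding would not rescue it. The essential change is to record several pulses and judge each separately.

Here is how you build the assay. First, run a GABA concentration-response curve and select about EC10 or below, so that desensitization is small and an increase has room to show. Second, give a never-exposed cell five 30-second pulses at one-minute intervals and confirm that they are stable. Third, apply compound and GABA together for two to five pulses with the same timing.

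Fourth, read the peak and the end of every pulse. Divide each by its counterpart in the last control pulse and multiply by 100. Do not average across pulses, because 130 and 70 average to an apparently inactive compound.

Fifth, run fipronil, which should inhibit during pulse one, and an inactive enantiomer, which should stay within about 10% of control. Check its chiral purity, as a little active material matters at high doses. Sixth, rank potency in other cells, preincubating for about 75 seconds per concentration and testing near the GABA EC50.

Now you can write the rule. Advance compounds that inhibit on later pulses or after preincubation, and never discard one solely for a large first peak. Evidence for this overshoot is confined to one drug, receptor and concentration pair, so let each candidate's recordings tell you whether it behaves that way.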